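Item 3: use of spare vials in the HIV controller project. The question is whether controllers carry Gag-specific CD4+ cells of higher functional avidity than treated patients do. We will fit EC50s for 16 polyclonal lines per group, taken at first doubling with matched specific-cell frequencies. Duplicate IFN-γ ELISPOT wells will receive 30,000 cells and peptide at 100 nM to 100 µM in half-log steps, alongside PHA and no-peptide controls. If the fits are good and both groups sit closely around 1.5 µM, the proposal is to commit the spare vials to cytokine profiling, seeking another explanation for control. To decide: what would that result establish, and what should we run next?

Matched specific-cell frequencies and harvest at first doubling limit the risks that responder abundance or prolonged culture will distort the comparison. PHA and no-peptide wells cover unresponsive cells and background. An EC50 of 1.5 µM also lies well inside the tested range, so good fits would be believable. However, each line is a mixture of clones with different thresholds, and its EC50 is roughly the dose that recruits half of the responding cells. Whether controllers carry unusually sensitive cells could depend on a minority that barely moves that midpoint.

Suppose a twentieth of a controller's specific cells respond at 1 nM, while the rest resemble a treated patient's. That minority is already fully active at 100 nM, so it adds only a small constant to every peptide well. A simple saturation curve centred on 1.5 µM already predicts about 6% of maximum at the lowest dose, and the minority would raise that to about 11%. With duplicate wells, the difference could disappear into counting noise or the fitted baseline and slope, leaving an excellent fit. Yet those could be the cells that matter when antigen is scarce, as it is in controllers.

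The result would therefore establish that the bulk of the cultured, IFN-γ-producing cells have similar avidity in both groups. It would leave a high-avidity subset neither shown nor excluded, and committing the vials to cytokine profiling would spend them with the original question still open.

The spare vials should go first to a titration extending from 100 nM down to about 10 pM, with a saturating dose as the reference. Use more cells and replicates in the low-dose and no-peptide wells so that rare responders can be counted, and compare the groups on the fraction of each line's maximal response that persists at low doses. If controllers retain more, pursue those cells. If the groups still match, move the remaining material to cytokine profiling.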